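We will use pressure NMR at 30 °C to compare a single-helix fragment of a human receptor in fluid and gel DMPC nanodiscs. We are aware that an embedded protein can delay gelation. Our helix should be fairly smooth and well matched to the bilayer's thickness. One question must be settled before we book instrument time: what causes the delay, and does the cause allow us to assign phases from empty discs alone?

The mechanism is unresolved. OmpX raises the midpoint by about 600 bar in 10 nm DMPC discs at 25–35 °C, and in simulations the protein delays gelation even without a scaffold. Surface roughness and hydrophobic thickness are only candidate explanations, so neither can exempt our helix.

We will therefore measure acyl-chain proton intensity in both loaded and empty discs, starting fluid and pausing 15 minutes at each 100 bar step. Each sigmoid's inflection will define its midpoint. Unless the midpoints coincide, all phase assignments will follow the loaded curve.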